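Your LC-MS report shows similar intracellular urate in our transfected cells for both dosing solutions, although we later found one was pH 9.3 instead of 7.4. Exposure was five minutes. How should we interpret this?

I'd treat the pH 9.3 samples as a protocol deviation and repeat the comparison. Similar intracellular urate does not yet show that transport is insensitive to pH, and the two groups should not be pooled.

First compare both with empty-vector and undosed cells, if those were included. If the values are all similar, you may be measuring background uptake, endogenous urate or residual dosing solution. If the transfected cells are clearly higher, transport occurred, but uptake may have approached a plateau by five minutes, hiding different initial rates.

The similarity could also be real. If your transporter is human or mouse SVCT1, I'd expect it, since five-minute urate uptake is about the same even at pH 10 as at 7.4. Don't assume that for other transporters.

The cells may also have experienced a different pH from the one measured later. Dilution into buffered medium would reduce the difference, while a bicarbonate solution can turn alkaline on standing as it loses CO2. Recreate the dosing in a cell-free well and measure pH at zero and five minutes.

If exposure really was at 9.3, opposing effects could have cancelled out. Alkalinity can alter membrane integrity and some transporters' activity, and it helps urate dissolve while speeding its degradation. Measuring urate in spun samples of both recreated solutions will show whether the doses were comparable.

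For the repeat, use fresh solutions with 10 to 25 mM HEPES and adjust to 7.4 after adding urate, since an NaOH stock is a likely source of the error. Run transfected and empty-vector cells in triplicate at 0, 1, 2 and 5 minutes, wash three times in ice-cold buffer, and normalise to protein. Include a deliberate pH 9.3 arm with an LDH release check only if you need to interpret the original samples.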